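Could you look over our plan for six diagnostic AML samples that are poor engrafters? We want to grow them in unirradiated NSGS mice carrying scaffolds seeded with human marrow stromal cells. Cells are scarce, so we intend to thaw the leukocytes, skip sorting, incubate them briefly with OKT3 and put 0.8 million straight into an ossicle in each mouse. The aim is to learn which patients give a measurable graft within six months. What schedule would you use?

The change that matters most is to inject through the tail vein. In unirradiated NSGS mice, brief OKT3 treatment controls T cells after intravenous delivery, but human T cells expand with roughly half of poorly engrafting samples placed directly into an ossicle or bone. Graft-versus-host disease can then take your mice before the leukemia establishes. Why this happens is unresolved. Cells given by vein still reach the ossicles, and you can expect about half of poor samples to engraft.

1. Prepare scaffolds with 2.5 µg BMP-2 each and allow six weeks after implantation. Up to eight weeks is fine, but four gives little or no marrow niche.
2. Incubate the leukocytes with 1 µg OKT3 per million cells for 15–30 minutes. For ten mice, that means 8 million cells and 8 µg. Do not wash.
3. Give each mouse 0.8 million cells intravenously.
4. Follow weight, and sample blood every 2–4 weeks. Record at least 1% human CD45+CD3+ cells as T-cell expansion. Separately, record at least 1% human CD45+ cells bearing CD33, CD34 or CD14 as AML engraftment.
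5. Harvest at 24 weeks, or sooner at a humane endpoint. Analyze ossicles and mouse marrow separately. Weak grafts live mainly in the ossicles, so keep mice with negative blood in the experiment.

Results differ between labs, and some see faster engraftment after ossicle injection, so check the routes in your colony. Choose a sample rich in T cells and divide one OKT3-treated preparation between vein and ossicle, using 3–5 mice for each. Compare blood CD3 over time and ossicle engraftment at harvest.

A clean result would apply only to that patient's cells. As long as OKT3 is your sole protection against T cells, run the main cohorts for all six patients intravenously.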